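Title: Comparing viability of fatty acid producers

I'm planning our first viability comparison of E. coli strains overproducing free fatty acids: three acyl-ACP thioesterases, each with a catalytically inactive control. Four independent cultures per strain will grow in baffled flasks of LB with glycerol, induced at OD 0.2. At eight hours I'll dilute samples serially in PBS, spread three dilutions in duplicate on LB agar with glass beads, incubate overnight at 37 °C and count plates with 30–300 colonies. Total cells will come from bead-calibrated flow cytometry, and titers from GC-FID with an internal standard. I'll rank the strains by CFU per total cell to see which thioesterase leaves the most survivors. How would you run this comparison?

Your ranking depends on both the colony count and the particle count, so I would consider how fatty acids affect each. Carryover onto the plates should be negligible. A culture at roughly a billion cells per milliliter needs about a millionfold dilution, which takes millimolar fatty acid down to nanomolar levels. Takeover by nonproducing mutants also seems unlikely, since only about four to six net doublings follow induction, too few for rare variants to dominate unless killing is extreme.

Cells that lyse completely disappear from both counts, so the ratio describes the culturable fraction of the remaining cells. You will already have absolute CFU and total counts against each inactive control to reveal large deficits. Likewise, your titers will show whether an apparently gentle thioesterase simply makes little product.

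One assumption remains untested: that survivors of every strain become visible equally quickly. Dilution removes the surrounding fatty acid, but it does not undo membrane damage, and injured cells tend to resume growth late and unevenly. If one thioesterase causes a longer delay, many of its survivors could still be invisible after one night. You might rank it last even though it leaves the most living cells, and all four cultures would repeat the error.

I would therefore change when you stop counting. Mark the overnight colonies, hold all the plates at room temperature without letting them dry, and recount daily. Allow at least five days as a margin, continuing until every strain shows no new colonies for two days. Rank on those plateau counts per total cell, and record recovery time separately.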